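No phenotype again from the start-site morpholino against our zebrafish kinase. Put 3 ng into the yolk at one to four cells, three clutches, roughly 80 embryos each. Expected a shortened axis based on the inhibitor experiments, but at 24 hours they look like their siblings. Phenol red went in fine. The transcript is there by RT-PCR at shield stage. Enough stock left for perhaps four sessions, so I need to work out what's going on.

My best bet is that kinase protein persists, through maternal supply or incomplete knockdown. RT-PCR can't tell you, because start-site morpholinos don't remove the transcript.

- Before injecting again, sequence the target site in your fish, check for a paralogue, and heat the stock at 65°C for 10 minutes to redissolve it.
- Spend one session on 3, 6 and 9 ng with matched controls, blotting for the kinase or its phosphorylated substrate at shield. Include uninjected early cleavage embryos to detect maternal protein.
- Measure the axis at tailbud, since mild defects can recover.

If maternal protein persists, try a dominant negative or maternal-zygotic mutant. If the protein is gone, suspect redundancy or an off-target drug effect, and test an unrelated inhibitor. Without an antibody, start with that inhibitor and F0 CRISPR.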